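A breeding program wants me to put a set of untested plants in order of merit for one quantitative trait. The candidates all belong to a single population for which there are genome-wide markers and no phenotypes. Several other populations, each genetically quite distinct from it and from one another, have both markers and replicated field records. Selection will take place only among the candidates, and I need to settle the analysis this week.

A rushed ranking could put the wrong plants on top while looking well validated. I would get there by adding fixed structure terms, seeing no penalty in random cross-validation, and assuming that this carries over to a population the model has never met.

Once the target is missing from training, a population factor tends to reduce accuracy even within it. The likely reason is that differences among populations help reveal allele effects. Principal components fail less often but sometimes severely, perhaps because their unpenalized slopes get extended too far.

So my baseline will be genomic BLUP with a single fixed mean, y = μ + u + e. Here y is corrected for field design but retains population differences, and Var(u) = Gσ², with genomic relationships G spanning candidates and training plants. Predicted u sets the order.

This advantage has not appeared everywhere, which is why I will test it here. For every specification, I will exclude one whole phenotyped population at a time and compute the correlation of predictions with phenotypes inside it. I will record both average performance and the biggest drop. The baseline stays unless a rival improves on it consistently.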